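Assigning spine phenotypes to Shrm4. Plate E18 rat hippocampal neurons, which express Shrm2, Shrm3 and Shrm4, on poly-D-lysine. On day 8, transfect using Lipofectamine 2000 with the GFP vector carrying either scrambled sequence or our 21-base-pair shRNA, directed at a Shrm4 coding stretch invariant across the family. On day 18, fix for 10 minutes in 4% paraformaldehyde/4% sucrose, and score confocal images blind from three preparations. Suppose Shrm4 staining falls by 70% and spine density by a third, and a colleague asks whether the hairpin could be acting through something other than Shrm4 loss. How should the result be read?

Let's draw the three transcripts and mark where the hairpin binds. Its target is invariant across the family, and these neurons express Shrm2 and Shrm3 as well as Shrm4, so we have to mark all three. The silencing machinery recognises sequence, and although site accessibility may differ, we should expect substantial knockdown of each.

Would that be enough to matter? Shroom proteins organise actin and myosin, on which spines depend, so losing Shrm2 or Shrm3 could plausibly account for some or all of a one-third fall in density. The 70% drop in staining supports Shrm4 knockdown but says nothing about whether its relatives were spared. Our scrambled control covers transfection and general hairpin expression, but it targets none of the three and cannot tell their contributions apart.

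So our colleague has a strong point. We should read this as spine loss caused by a hairpin expected to silence several Shroom proteins, and we cannot assign it to Shrm4. We would repeat with two independent hairpins against sequences unique to Shrm4, checking Shrm2 and Shrm3 in GFP-positive cells, since sparse lipofection would hide knockdown in a bulk lysate. We would then rescue with hairpin-resistant Shrm4 at near-normal levels. Rescue of the original hairpin alone would be weaker evidence, because excess Shrm4 might substitute for its relatives. If selective knockdown reproduces the spine loss and rescue reverses it, we can make the assignment.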